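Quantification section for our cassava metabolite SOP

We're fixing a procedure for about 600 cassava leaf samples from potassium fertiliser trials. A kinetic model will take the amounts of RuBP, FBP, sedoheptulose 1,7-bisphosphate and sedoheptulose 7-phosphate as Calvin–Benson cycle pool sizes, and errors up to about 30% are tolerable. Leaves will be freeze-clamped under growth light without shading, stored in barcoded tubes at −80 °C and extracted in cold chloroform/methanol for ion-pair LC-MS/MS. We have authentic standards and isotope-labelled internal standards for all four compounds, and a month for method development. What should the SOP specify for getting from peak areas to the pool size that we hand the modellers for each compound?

These pools turn over in seconds or less, so clamping under growth light captures the right state, and they should keep at −80 °C. During extraction, some material may meet surviving phosphatases or leave with the discarded protein interface. Labelled standards added with the cold solvent will largely track those losses, as well as later adsorption and ion suppression, including any that varies with potassium. Denaturation also releases Rubisco-bound RuBP, which is still part of the cycle.

That gives us a good measure of everything in the leaf, but we need to ask where each molecule was before grinding mixed the compartments. RuBP is essentially chloroplastic. FBP also serves cytosolic sucrose synthesis, sedoheptulose 7-phosphate belongs to the pentose phosphate pathway too, and either sedoheptulose compound could have a slowly exchanging pool outside photosynthesising chloroplasts. We can't assume those shares are small in cassava. If half a compound is idle, we hand over twice the true pool despite perfect recovery, far beyond our 30% allowance.

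Subtracting darkened leaves wouldn't resolve this, because darkness changes the other pools too. Feeding ¹³CO₂ is more direct, since cycling molecules acquire label within minutes while idle ones stay wholly unlabelled. Those extracts must run without internal standards, whose masses could overlap. A few dozen samples fit within our month and can span the potassium treatments, which might shift the fraction. Cytosolic FBP labels quickly as well, so it will remain included.

Specify pool size as total amount times active fraction. Obtain totals per leaf area from calibrated analyte/internal-standard ratios, spiking at extraction. Determine each compound's fraction as the plateau share of molecules carrying label in unspiked, hour-long ¹³CO₂ time courses under growth conditions at each potassium level. Report FBP as an upper bound. Inactive pools are an unproven risk here, but I'm fairly confident this meets your tolerance for the other three.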